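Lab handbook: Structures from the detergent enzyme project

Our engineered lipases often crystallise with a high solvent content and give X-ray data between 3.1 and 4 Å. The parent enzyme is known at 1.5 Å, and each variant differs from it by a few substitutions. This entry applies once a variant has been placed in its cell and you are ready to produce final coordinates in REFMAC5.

A rushed job that includes riding hydrogens will probably report R free about half a point too high.

1. Enter MAKE HYDROGEN NO, because adding no parameters does not make them harmless. Recheck with paired jobs after upgrades, as the evidence covers one version.
2. Keep weighting automatic, because fixed weights seldom beat it.
3. To improve geometry, run 40 cycles with ProSMART restraints from the parent: EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2.
4. Swap these for jelly-body restraints (sigma 0.01) for 20 further cycles, so real differences can emerge.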